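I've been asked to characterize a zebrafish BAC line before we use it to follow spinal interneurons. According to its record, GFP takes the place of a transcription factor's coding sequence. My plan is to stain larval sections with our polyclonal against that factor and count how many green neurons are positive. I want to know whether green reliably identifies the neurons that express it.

First I need to know what protein these fish make. A nominal replacement can leave a short native stretch in frame with GFP. In a mouse retinal line, the antibody to the native protein detects such a fusion, producing overlap regardless of fidelity. That is reason to check our fish.

I'll amplify with primers in the 5′ untranslated region and GFP, sequence the product, and compare any retained residues with the immunogen. I'll also stain transgenic and nontransgenic siblings together, leaving out anti-GFP. Cytoplasmic staining that traces GFP would worry me, although a nuclear fusion would give no such warning.

Meanwhile, I can use an independent interneuron marker, accounting for whatever else it labels. I'll pair it with the factor in nontransgenics and with GFP in age-matched transgenics. At two stages, I'll divide the double-positive count by all factor-positive or GFP-positive cells, and separately by all marker-positive cells. Matching fractions would support similar populations, without vouching for any single neuron.

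I'll order the primers today and hold off on counting antibody overlap.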